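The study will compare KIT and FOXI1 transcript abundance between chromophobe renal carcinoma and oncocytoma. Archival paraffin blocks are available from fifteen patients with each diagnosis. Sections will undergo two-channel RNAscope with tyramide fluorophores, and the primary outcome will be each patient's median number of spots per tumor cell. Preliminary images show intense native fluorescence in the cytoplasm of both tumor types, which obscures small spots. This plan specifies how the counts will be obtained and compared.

All sections will be photobleached after hybridization and the three AMP steps, immediately before HRP detection begins. At this stage the amplification trees tolerate treatment, and neither enzyme nor dye is exposed. Bleaching before hybridization is excluded because it reduces staining, presumably through alkaline RNA degradation, and would bias the primary outcome downward.

PBS-rinsed slides will spend 30 minutes on a white lightbox in a clear dish of freshly prepared 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Thorough washes in sterile deionized water and wash buffer will precede channel development.

Because signal retention has not been quantified, a pilot will come first. Adjacent sections of each tumor type will receive PPIB or dapB, with or without bleaching, under fixed imaging settings. Acceptance requires reduced background, preserved PPIB counts and essentially no dapB spots. Any loss of counts will be addressed by shortening the exposure at the same protocol position.

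The accepted duration will then apply to both groups. Patient medians will be compared by a Wilcoxon rank-sum test for each gene.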